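A quick reader, learning that yeast's ADH2 promoter is strong on ethanol, would expect strong expression once a culture exhausts its glucose and consumes its own ethanol. In minimal medium, expression is instead weak. Possibly cells that have just run out of sugar make too little protein to exploit a late start.

Likewise, knowing that slices of mature brain organoids attach to coated glass does not guarantee that stored slices will. Fresh ones stick and sprout, while those floated for several days can fail, perhaps because the cut surface heals.

Each supposedly dependable behaviour belongs to living material that reached the test by a particular route.

**A worked example**

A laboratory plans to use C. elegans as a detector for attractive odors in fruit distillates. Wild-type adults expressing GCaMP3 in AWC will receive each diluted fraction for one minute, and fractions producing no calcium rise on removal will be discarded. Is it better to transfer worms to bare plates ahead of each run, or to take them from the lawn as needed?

Here too, two routes lead to one assay. The lawn occupies the position of the glucose phase or the days afloat, and the calcium rise is the behaviour being taken for granted. If the detector arrives unresponsive, active fractions will be thrown away.

The remedy does not transfer, however. Slices need less waiting, whereas these worms may need more. Adults taken directly from food can show no clear AWC removal response, and stronger odor is unlikely to restore it. The mechanism is unresolved and laboratories report differing results, so confirm it locally.

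Use the bare plates. Before spending any fractions, test 10⁻⁴ isoamyl alcohol against buffer after 0, 15, 30, 60 and 120 minutes without food, with ten or more separate animals per interval. Screen at the earliest dependable time, including time in the chip, and accept a negative only when equally starved worms respond to the standard in that session.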